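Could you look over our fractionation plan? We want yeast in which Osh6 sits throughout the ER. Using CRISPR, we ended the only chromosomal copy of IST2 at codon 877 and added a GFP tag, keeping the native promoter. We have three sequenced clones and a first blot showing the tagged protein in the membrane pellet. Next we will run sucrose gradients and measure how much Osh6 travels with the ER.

A pellet can contain aggregated protein as well as properly inserted protein, so your blot cannot establish an even ER distribution. Without residues 878–946, tagged Ist2 can mislocalize and apparently aggregate, even from its own promoter. A substitute plasma membrane anchor rescues it, suggesting that the long disordered tail needs both ends held.

Before running gradients, image all three clones beside full-length Ist2 and an ER marker. General ER targeting should include a nuclear ring. Recurring puncta or weak signal call for redesign, and a dimmer clone is unlikely to help.

For that redesign, try grafting the Osh6-binding region, residues 704–761, onto the cytosolic side of a well-behaved ER resident in ist2Δ cells. Pilot ER-side spacers of 23 and 40 residues, since the graft is untested. Confirm Osh6 recruitment against a binding-site mutant, and check function with a phosphatidylserine reporter. Keep the truncation only for comparison.

The aggregation is inferred from microscopy and results differ between labs, so let your own images decide which strains you fractionate.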